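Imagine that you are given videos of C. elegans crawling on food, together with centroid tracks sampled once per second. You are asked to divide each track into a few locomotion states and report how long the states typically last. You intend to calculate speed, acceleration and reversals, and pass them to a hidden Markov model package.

**What should you expect from the usual Gaussian emissions?**

Expect states that last only seconds, going by hands-on experience with these tracks. Outlying frames are one possible cause, though that hasn't been demonstrated.

**What should you fit to obtain sustained bouts?**

Use Student's t with three degrees of freedom. Let x hold asinh-transformed speed, acceleration magnitude and radial acceleration, and let r flag reversals. A state with mean μ and reversal probability p has emission proportional to pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3), with q = (x−μ)ᵀC⁻¹(x−μ). A workable setup shares the covariance C among states and holds the switching probability at Δt/τ, with Δt = 1 s and τ = 86,400 s. Bouts then last a minute or two.

**How do you decide which durations to report?**

Fit both emissions with the same features, pooled covariance and τ, and view the video at their switches. If those match real brief behaviors, adjust τ or add states. Failing that, if both fragment, check tracking, then try binning or a larger τ. Gaussians suffice if neither fragments. If only Gaussians fragment, or you cannot check, report the t durations.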